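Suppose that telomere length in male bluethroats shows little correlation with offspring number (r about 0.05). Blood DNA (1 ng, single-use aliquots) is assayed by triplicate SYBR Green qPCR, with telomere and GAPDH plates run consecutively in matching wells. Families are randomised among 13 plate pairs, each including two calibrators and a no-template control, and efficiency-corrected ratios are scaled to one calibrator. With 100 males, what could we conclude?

We could conclude that blood telomere length has at most a fairly weak linear association with offspring number in these males. With 100 birds, an r of 0.05 has a 95% confidence interval of roughly −0.15 to 0.24. That argues against a strong relationship while leaving room for a small one or none.

Could assay noise have hidden a strong relationship, given that the telomere and GAPDH reactions were run on separate plates? A shift affecting a whole plate also affects its calibrator and is largely removed by scaling. Matching wells limits consistent position effects, triplicates reduce pipetting error, and randomising families keeps the remaining plate differences from systematically tracking offspring number.

What remains is mostly random error, which shrinks a correlation by the square root of the measurement's repeatability. Even at a mediocre repeatability of 0.6, a true correlation of 0.5 would appear as about 0.39, well outside our interval. Reducing it to 0.05 would require measurements that were about 99% noise, which is implausible for a working assay with these controls.

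Telomere length is therefore a poor predictor of offspring number here, with the measured values accounting for about 0.25% of the variation, and about 6% at the upper confidence limit.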